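A hasty reader of automated pollen scores would declare the highest-scoring genotype the most viable. Its lead may instead come from stained blobs, probably ejected cytoplasm, tallied as additional live grains. More slides only confirm the mistake. Whenever appearance alone decides membership of a category, a foreign object can produce a repeatable group difference.

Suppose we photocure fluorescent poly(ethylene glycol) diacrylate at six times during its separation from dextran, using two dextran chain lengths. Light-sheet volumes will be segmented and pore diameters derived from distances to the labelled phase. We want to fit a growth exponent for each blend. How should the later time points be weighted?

Weighting comes after asking whether everything treated as a pore edge is one. Detached droplets of labelled polymer would qualify as edges just as blobs qualify as grains. Although blobs add to a count, droplets subtract from a distance. If they accumulate late in one blend, its exponent will be too low, suggesting a different growth mechanism.

Correctly segmented matrix droplets, caught inside coarsening pores, are known to shrink such diameters in gelatin blends. Here, inspection of the late volumes must decide. Pollen blobs are removed with a size cutoff, but droplets are better distinguished from thin struts by their isolation in 3D. Reclassify fully surrounded islands as pore in a separate mask, for both blends and all times. Test the results against manual wall-to-wall widths, and only then derive weights from the replicate scatter.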